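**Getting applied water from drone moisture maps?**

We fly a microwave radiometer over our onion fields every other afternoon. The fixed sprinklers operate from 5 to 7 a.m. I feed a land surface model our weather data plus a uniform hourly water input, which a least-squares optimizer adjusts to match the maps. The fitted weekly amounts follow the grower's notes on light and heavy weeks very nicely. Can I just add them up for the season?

**Best answer**

Before adding them, change the forcing so that each day's water falls between 5 and 7, and refit over windows of roughly 16–24 days. In a single week, starting moisture tends to dominate.

Flying hours after watering doesn't necessarily protect you. A perpetual drizzle can leave a model drier overall than short soakings of equal volume, possibly through greater evaporation. Your optimizer would close that gap by inventing water. A mere 0.01 cm³/cm³ can alter the result by 20% or more, and morning irrigation fitted as uniform can come out around 1.5 times the truth. Light and heavy weeks would still line up.

People get mixed results on this, and afternoon flights may change the size, so test your setup with three runs:

- Run A applies a plausible total I uniformly.
- Run B applies I during sprinkler hours.
- Run C applies I + ΔI uniformly.

Average each run's surface moisture at your flight times. Your sensitivity is S = (C − A)/ΔI, and your present overestimate is approximately (B − A)/S. If you can borrow a flow meter, compare cumulative volumes too.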